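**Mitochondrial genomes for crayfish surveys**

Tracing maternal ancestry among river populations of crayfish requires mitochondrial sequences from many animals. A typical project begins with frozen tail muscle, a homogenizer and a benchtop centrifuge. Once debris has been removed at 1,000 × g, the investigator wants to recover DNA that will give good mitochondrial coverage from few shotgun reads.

Do not assume that the next pellet is enriched. Lingering nuclear DNA can make it no better than whole tissue, as happens in moth thorax. Remove that material with an intermediate spin, then harvest the supernatant's mitochondria at 13,000 × g, allowing 10 minutes at 4 °C for each.

Crayfish may differ, so test intermediate forces between 2,000 and 8,000 × g. Check both pellets against starting homogenate by qPCR, and use the setting that maximizes the final mitochondrial-to-nuclear ratio while leaving enough DNA to sequence.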